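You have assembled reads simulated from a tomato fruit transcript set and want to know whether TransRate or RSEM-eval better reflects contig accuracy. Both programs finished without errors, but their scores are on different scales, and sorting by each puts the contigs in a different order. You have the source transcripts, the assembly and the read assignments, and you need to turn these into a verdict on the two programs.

Contigs in a de novo assembly often share sequence, so they compete for reads. When a scorer allocates those reads probabilistically, a contig enclosed by a longer one can be left with nothing and score at the floor, however correct it is. Alignment accuracy ignores this redundancy. One overall correlation can therefore favor a program mainly for its handling of such contigs, and the lead can vanish or reverse without them.

1. Pair contigs with source transcripts by reciprocal best alignment. Compute F = 2PR/(P + R), where P is correct bases over contig length and R is correct bases over transcript length. Tally unpaired contigs separately, as they are not necessarily wrong.
2. Graph each score against F, looking for a stripe along the floor that reaches high F. Clamp extreme values for display only.
3. Label contigs at TransRate's minimum. For RSEM-eval, start with impact scores at or below zero, and check that cutoff against assigned read counts.
4. Verify that labeled contigs with high F have almost no reads and lie within other contigs. Misassemblies can also reach the floor.
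5. Obtain each program's Spearman correlation with F across all paired contigs, giving ties their average rank.
6. Drop every contig labeled by either program and obtain both correlations again, so that the programs face the same rows.
7. Present the two analyses together, each with its contig count, correlations, and their difference with a paired bootstrap interval. Include the labeling rules and the number each program labeled.

Declare one program better only when both analyses point to it. Otherwise, conclude that the order depends on the floor contigs. The second analysis shows grading among read-supported contigs, but it cannot stand alone because it selects on the tested scores.

A sparse stripe should change little. Evidence on how often rankings reverse is thin, so let your own two analyses settle it for this assembly.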